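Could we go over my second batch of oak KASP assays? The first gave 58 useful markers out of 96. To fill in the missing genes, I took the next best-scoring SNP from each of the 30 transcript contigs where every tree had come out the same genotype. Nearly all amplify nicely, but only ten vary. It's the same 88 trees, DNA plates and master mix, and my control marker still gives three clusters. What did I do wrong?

Your bench work looks fine. The likely mistake was returning to contigs that had already given invariant markers. Many probably merge paralogues or contain poor reads or a rare haplotype, so the next SNP inherits the problem, however good its design score.

Check the 20 failures against your control's plot. A single cluster in the heterozygous position suggests two gene copies. A homozygous one suggests a sequencing error, an allele absent from your trees, or primers picking up just one copy.

Keep the ten if their genotype ratios look sensible, and BLAST the other contigs against the Quercus robur genome. For multiple hits, anchor the common primer on bases unique to your copy. Before reordering, Sanger sequence each gene in eight trees, including some intron, and choose SNPs you see segregating. Failing that, use a nearby single-copy marker.

If your other eight losses from batch one simply didn't amplify, those contigs are better bets for a second SNP, since moving the primers often escapes that problem.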